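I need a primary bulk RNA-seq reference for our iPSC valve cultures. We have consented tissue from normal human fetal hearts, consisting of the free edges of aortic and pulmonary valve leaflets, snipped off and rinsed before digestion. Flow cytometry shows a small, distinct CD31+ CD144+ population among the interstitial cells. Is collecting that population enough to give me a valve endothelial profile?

Yes, that gate is enough. CD31 and CD144 fall short when a sample contains both vascular and endocardial endothelium, as iPSC valve differentiations do. In those cultures you would collect LEPR+ CLDN5− cells and exclude the CLDN5+ vascular cells. Your digest contains only the free edges of normal semilunar leaflets, which have no blood vessels, so its endothelium comes from the valve surface. Further subtype gates would cost you scarce cells with no vascular population to remove. Sort live CD31+ CD144+ singlets, extract the RNA and sequence as planned.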